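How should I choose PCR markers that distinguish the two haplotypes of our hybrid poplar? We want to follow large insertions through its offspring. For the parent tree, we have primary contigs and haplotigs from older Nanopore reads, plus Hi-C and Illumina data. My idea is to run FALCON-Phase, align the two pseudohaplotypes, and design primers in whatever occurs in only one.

**Best answer:** Your best targets could vanish before you design any primers. FALCON-Phase discards haplotig ends beyond the aligned span, and haplotype-specific insertions are likely casualties. Compare input and minced lengths, allowing for unplaced haplotigs. If the shortfall is substantial, change the placement script to report each haplotig from zero to its full length, keeping its aligned location on the primary, and rerun. Confirm with Merqury that both phases together retain the input's heterozygous Illumina k-mers. Then choose targets by aligning unzip-style haplotigs to phased primaries, since pseudohaplotypes hide differences by copying primary sequence.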